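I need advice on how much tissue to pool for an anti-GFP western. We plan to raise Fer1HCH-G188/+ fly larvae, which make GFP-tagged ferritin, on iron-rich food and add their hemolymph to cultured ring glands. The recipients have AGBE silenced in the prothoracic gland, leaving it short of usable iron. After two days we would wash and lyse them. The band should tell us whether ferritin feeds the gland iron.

A blank lane won't answer your question, because this hemolymph eases iron starvation signs in cultured AGBE-knockdown glands without leaving GFP that blots or imaging detect. Before lysing anything, photograph the red fluorescence of their accumulated heme precursors. Expect it to fall substantially relative to glands given plain medium or hemolymph from chelator-fed donors.

Free iron doesn't do this, and transferrin-depleted hemolymph still does, which points to ferritin without proving that it enters. Spend your extra glands on comparing hemolymph with and without ferritin, and credit ferritin only if the rescue disappears with it.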